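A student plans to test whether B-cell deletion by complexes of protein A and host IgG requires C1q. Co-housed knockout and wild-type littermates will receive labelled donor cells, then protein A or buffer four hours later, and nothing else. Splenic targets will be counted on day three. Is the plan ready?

Genetic background is the usual objection, but littermates answer it. The weakness is the untested assumption that the mutant is otherwise normal. Disabling one function often disturbs another, and the combined effect gets a single explanation. Cells with a truncated DNA-methylating enzyme, for instance, probably also recruit gene repressors poorly, so drugs that activate their genes can be mistaken for demethylating agents.

These knockouts may likewise differ in their antibodies, which form part of the active agent. Inferior complexes would reduce deletion and falsely implicate C1q.

The plan therefore needs groups in which both genotypes share an IgG supply. Checking total IgG is insufficient, because subclass matters. Inject 1 mg of one polyclonal human IgG batch intraperitoneally, 24 hours before the cells, into both protein A and buffer recipients. If mice are scarce, run these four groups first. The student should propose a direct role for C1q only if supplemented knockouts still respond less.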